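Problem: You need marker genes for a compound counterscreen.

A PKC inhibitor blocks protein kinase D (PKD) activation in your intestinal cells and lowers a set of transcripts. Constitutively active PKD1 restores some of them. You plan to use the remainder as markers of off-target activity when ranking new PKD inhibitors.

That panel could reject your best compounds. PKD2 and PKD3, if expressed, stayed inactive during the rescue, so their genuine targets may be among your markers.

Silence each isoform separately, confirm that the others are spared, and measure both transcript groups. Combine knockdowns if single ones do nothing. Deplete the upstream PKC too, remembering that it has other substrates. Remove any marker that follows a PKD isoform, and check that assignment with the corresponding active construct. Keep markers that remain unchanged under verified inhibition of the entire PKD family.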